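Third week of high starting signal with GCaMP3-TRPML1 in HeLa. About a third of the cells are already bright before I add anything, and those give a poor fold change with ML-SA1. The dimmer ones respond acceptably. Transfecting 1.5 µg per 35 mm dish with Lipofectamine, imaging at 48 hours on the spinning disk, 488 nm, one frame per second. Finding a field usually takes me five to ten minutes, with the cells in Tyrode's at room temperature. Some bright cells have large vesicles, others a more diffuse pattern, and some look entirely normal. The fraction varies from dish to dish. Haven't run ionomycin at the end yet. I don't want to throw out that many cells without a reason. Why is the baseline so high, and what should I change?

My best bet is overexpression, which enlarges lysosomes and spills the sensor into other membranes. Try 0.3 to 0.5 µg DNA, scale down the Lipofectamine, and image at 18 to 24 hours.

There are three causes to separate, likeliest first:

1. Excess sensor makes cells bright even at normal calcium, and mislocalized protein dilutes the response. That fits your large vesicles and diffuse cells. If less DNA fails, use a weaker promoter or a low-expressing stable line.
2. Calcium really is elevated, through channel activity or transfection stress. Lower expression helps here too, as does changing the medium after four to six hours.
3. Searching is stressing the cells. Suspect this if brightness climbs while you look, and find fields in transmitted light within a couple of minutes.

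Run the ionomycin next, at 5 µM with 2 mM calcium, and compare background-subtracted baseline with the maximum for each cell. Bright cells with the same baseline-to-maximum ratio as dim ones simply have more sensor. A higher ratio suggests raised calcium or unresponsive protein, and only raised calcium should fall with ionomycin in EGTA.

Then set exclusion criteria in advance, using that ratio and LAMP1 colocalization, and report the fraction excluded. Expressing ML-SA1 responses relative to the ionomycin maximum may rescue the normal-looking bright cells.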